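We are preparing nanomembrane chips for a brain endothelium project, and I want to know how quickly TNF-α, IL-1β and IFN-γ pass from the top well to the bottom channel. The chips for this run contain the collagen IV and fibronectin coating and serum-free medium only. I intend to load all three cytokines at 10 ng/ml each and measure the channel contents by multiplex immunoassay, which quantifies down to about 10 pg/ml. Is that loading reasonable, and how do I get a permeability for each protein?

A hasty answer would cut your loading to 10 pg/ml and leave the collected samples below the assay's range, making a permeable membrane look closed. Such low doses matter when serum-free EECM-BMEC-like monolayers receive this mixture overnight, since they can lose cells at 50 to 100 pg/ml each. Your chips hold only coating and medium, so there are no cells to injure. Go ahead with 10 ng/ml.

1. Check that each membrane is intact and fully wetted and that the channel has no bubbles. Include a chip without cytokines as a blank.
2. Prepare the mixture in low-binding tubes, using medium that contains carrier protein. Save some to measure the actual input concentration.
3. Fill the channel with fresh medium, load the top well and start the timer. Balance the liquid levels so that pressure does not drive flow, and keep the chips humidified at 37 °C.
4. Use separate replicate chips for several times, such as 5, 15, 30 and 60 minutes. At each endpoint, remove and save the top solution, then flush the channel and record the volume collected.
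5. Assay the input, top and channel samples against standards made in the same medium, diluting them into range as needed.
6. For each protein, calculate P = Ct·V/(Ci·t·A). Here Ct is the collected concentration, V the collected volume, Ci the input concentration, t the time and A the membrane area. Using cm³, minutes and cm² gives cm/min.
7. Use the early times, when the transferred amount grows roughly in proportion to time. Later on, buildup beneath the membrane slows transfer and lowers the estimate.
8. Compare the total recovered from both compartments with the amount loaded. A large shortfall suggests adsorption or degradation.

Report the mean and spread for each cytokine as the apparent permeability of the coated chip.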